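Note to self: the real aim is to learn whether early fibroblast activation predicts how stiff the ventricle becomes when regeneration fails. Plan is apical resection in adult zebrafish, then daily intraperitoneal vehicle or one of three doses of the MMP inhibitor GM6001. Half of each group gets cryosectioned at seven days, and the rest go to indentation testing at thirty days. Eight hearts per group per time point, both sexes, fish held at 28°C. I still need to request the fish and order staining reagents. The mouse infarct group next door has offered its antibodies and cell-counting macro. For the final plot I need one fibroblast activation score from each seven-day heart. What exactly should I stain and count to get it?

At seven days the resected apex will contain clot, leukocytes, activated epicardium, endocardium, fibroblasts and dedifferentiating cardiomyocytes. The mouse group probably counts alpha smooth muscle actin, but that stain reports a contractile protein in whichever cell makes it. Here mural cells and immature border muscle could contribute, while matrix-producing zebrafish fibroblasts may express little. Even an antibody that cross-reacts perfectly could count the wrong population.

Vimentin would not separate resting from activated cells. Collagen staining reflects deposition minus breakdown, and GM6001 acts directly on breakdown, so it could produce a dose response without any change in activation. Secreted periostin protein has a similar weakness and is hard to assign to individual nuclei.

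The periostin transcript, postnb, avoids both problems, since it is induced by injury and stays in the producing cell. Valves and outflow tract may express it, but lie well away from the apex. Activated epicardial cells will contribute, which is acceptable because they supply much of the fibroblast response. Some endocardial contribution is possible, but I expect it to be smaller.

The denominator can mislead too. Zebrafish red cells are nucleated, so a percentage of all DAPI nuclei would fall with retained clot, and would also shift if the drug altered leukocyte entry. Total wound area likewise depends on clot size. The length of the injured muscle border should adjust for resection size with less distortion.

Because staining and indentation use different fish, the final plot can relate only four group means, and cannot show prediction for individual hearts.

I will order zebrafish postnb HCR probes and counterstain with MF20 and DAPI. Each heart's score will be the number of postnb-positive, MF20-negative cells in the wound and its overlying epicardium per millimeter of injured muscle border, averaged over three spaced central sections. I will fix the threshold using spare uninjured and injured hearts, and compare the macro with blinded hand counts so that autofluorescent blood is not scored. I am fairly confident this will capture activation, but much less sure that it will track later stiffness.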